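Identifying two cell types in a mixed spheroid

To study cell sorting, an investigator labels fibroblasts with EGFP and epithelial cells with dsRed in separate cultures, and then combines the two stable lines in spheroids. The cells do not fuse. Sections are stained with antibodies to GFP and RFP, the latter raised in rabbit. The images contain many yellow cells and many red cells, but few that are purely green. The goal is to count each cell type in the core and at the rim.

Counting every red cell as epithelial would be unsafe, as would reading yellow cells as evidence of reporter exchange. A rabbit anti-RFP may also recognize EGFP. The resulting error runs in one direction: fibroblasts acquire both colors, while epithelial cells stay red.

Test this with spheroids made from each line alone, sectioned, stained with all antibodies and imaged alongside the mixed ones. If pure fibroblast spheroids are yellow, and become green when anti-RFP is left out, that antibody accounts for the extra color. Red that survives the omission calls for checks of the secondaries, filters and autofluorescence. Confirm also that pure epithelial spheroids have no green signal. These checks matter because evidence for the cross-reaction is sparse and does not establish its strength in sections.

Once the cause is confirmed, the existing images remain usable, since each cell carries just one reporter. Classify every green cell as a fibroblast, whatever its red intensity, and classify red-only cells as epithelial. If a later experiment allows cells to carry both reporters, this rule fails, and a specific antibody or native dsRed imaging is required.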